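Reading quickly, I would call every bright cell in a LysM-EGFP mouse a neutrophil. In healthy animals these immune cells do outshine monocytes. During established Listeria infection of the spleen, though, the two largely overlap, possibly because activation or maturity changes reporter expression, and the old threshold misclassifies them.

Fetal gonads offer something similar. Cells with Foxl2 but no Sox9 get counted as ovarian granulosa cells. During sex reversal, a separate, expanded population of supporting-like cells can pass that test and swell the count. Both rules have been taken somewhere they no longer pick out just one population.

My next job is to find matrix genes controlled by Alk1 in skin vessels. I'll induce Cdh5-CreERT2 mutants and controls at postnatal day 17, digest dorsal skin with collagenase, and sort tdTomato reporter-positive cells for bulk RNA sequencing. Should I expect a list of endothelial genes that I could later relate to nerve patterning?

Here tdTomato is my brightness threshold or Foxl2 rule, and endothelium is what I hope it selects. The counterpart of the monocytes and supporting-like cells is known: perineurium, the sheath around nerve bundles, makes enough VE-cadherin to be recombined. Alk1 loss lowers its matrix gene expression and can increase nerve branching. So I should expect a mixed list, with sheath changes masquerading as vascular ones.

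My marker also deletes a gene, which means that a second stain solves only half the problem. I'll split the reporter-positive cells by CD31 and sequence both fractions, looking for Krt19, Slc2a1, Itgb4 and Perp without Pecam1 to recognize perineurium. Any nerve phenotype I'll assign only to Cdh5-expressing cells. To go further, I need Krt19-CreERT to test the sheath, or a driver verified to spare it to test the vessels.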